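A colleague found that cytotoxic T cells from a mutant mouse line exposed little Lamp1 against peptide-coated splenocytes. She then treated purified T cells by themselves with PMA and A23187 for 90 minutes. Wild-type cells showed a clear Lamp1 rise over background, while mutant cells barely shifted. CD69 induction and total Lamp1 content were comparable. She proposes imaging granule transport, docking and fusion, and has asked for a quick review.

Her plan is sound. Failed drug rescue can mislead when it is measured with targets, because the drugs bypass TCR signalling while the target-driven share of secretion still needs integrins. Poor adhesion can then pass for a granule defect despite normal CD69. Her drug-treated wells contained no targets, so failed target contact cannot explain the difference. Responses to drugs alone vary between labs and need checking locally, which her clearly responding wild-type cells have accomplished. She should go ahead with the granule imaging, keeping that control in each run.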